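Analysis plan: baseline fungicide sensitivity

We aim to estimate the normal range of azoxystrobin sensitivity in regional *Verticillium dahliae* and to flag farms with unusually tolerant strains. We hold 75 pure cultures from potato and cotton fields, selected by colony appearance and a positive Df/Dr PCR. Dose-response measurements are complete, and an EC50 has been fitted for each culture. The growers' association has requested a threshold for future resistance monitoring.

Df/Dr-positive collections can include *Gibellulopsis nigrescens*, which shares these crops, the general appearance and the 490 bp product. Even a few such cultures could distort the threshold or be mistaken for resistant strains. Before pooling EC50 values, we will therefore obtain ITS1/ITS4 sequences for all 75 and construct a bootstrapped tree with verified references for *G. nigrescens* and every *Verticillium* species. The baseline will include only isolates that fall with *V. dahliae* and test negative for *V. longisporum* in a controlled A1f/A1r PCR. Other species and unsequenced cultures will be reported separately.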